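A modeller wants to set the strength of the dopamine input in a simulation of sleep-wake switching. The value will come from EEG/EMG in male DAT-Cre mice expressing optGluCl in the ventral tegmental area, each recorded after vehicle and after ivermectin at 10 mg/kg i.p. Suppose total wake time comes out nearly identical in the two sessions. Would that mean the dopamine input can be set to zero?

No, as writing out the sources of wake time shows. After vehicle, a mouse is awake for B minutes. After ivermectin, it is awake for B + N + I, where N is the change from neuronal silencing and I is the drug's independent action. Equal sessions establish only that N + I is near zero.

At 10 mg/kg, I is positive: these males wake more and get less NREM and REM even without a functional channel. A flat result could therefore conceal a negative N, which is the wake-promoting role the model is meant to capture.

A second equation comes from mice given only the β subunit, whose drug-minus-vehicle difference is I alone. Hence:

N = (ivermectin − vehicle) with both subunits − (ivermectin − vehicle) with β only.

Collect those terms at 5 mg/kg, where I is undetectable over 48 hours and silencing lowers dark-phase wakefulness on days two to four. Match injection volumes and circadian times, record both groups for four days, and test the group × treatment interaction. Keep the dopamine input, and fit its strength to N.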